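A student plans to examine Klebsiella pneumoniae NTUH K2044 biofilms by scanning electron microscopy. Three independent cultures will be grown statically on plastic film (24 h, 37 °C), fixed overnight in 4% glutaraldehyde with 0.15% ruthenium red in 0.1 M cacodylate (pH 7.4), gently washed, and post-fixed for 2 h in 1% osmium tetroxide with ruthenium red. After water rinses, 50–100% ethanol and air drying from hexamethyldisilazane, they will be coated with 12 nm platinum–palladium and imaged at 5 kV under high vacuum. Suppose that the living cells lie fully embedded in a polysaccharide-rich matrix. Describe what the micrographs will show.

What the student sees depends on how much of the matrix survives preparation, and in what shape. The capsule and surrounding polysaccharide of this hypermucoviscous strain form a dilute gel that is mostly water. Glutaraldehyde crosslinks proteins well but does little to polysaccharide, so loosely attached material can leave during the washes. Ruthenium red binds acidic polymers and, with osmium, improves their retention, so complete loss is unlikely.

Retaining the polymer does not preserve its volume, however. Ethanol removes the water that keeps the gel expanded, and the chains aggregate onto the cells and each other. As a rough estimate, a gel containing 2–5% solids would shrink from a micrometre thick to a few tens of nanometres if fully compacted. Even much less complete collapse would uncover the outlines of cells nearly a micrometre wide. Hexamethyldisilazane reduces surface tension damage during final drying, but cannot reverse shrinkage that has already happened in ethanol.

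The coating is a minor concern by comparison. Twelve nanometres of metal will thicken fine strands and soften surface detail, but will not bury the bacteria.

Expect clusters and layers of clearly outlined, apparently exposed short rods, some with rough or granular coats, with residual matrix appearing as connecting threads, clumps and patches of thin sheet. There will probably be open gaps between cells, rather than the continuous embedding material present in life. The threads will largely be condensed gel, although some may be fimbriae, and neither they nor the gaps should be read as native architecture. In particular, bare-looking cells would not mean that the biofilm made little matrix. To show embedding, the student should image a parallel hydrated sample by confocal microscopy with cell and suitable polysaccharide stains, or use cryo-SEM after high-pressure freezing.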